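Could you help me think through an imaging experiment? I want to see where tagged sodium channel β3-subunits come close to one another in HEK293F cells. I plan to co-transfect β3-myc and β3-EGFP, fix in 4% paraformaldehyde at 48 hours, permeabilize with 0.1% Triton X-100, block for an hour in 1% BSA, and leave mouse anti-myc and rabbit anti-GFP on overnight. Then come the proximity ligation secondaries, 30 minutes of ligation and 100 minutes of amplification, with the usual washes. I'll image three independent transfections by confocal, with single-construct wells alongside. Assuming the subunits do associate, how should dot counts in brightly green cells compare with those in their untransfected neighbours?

A dot forms only when an anti-mouse probe and an anti-rabbit probe sit close enough for their oligonucleotides to template a DNA circle, which means epitopes within roughly 40 nm. Associated β3-myc and β3-EGFP should meet that condition readily, provided both tags are on the same side of the membrane. Co-transfected plasmids also tend to enter the same cells, so most brightly green cells will carry plenty of both proteins. Untransfected neighbours have neither.

Could antibodies or probes sticking to fixed cells produce the dots instead? A little of that is normal, but one stray antibody is not enough, because both probes must land together. The neighbours also receive the same fixation, blocking, antibodies and amplification, so general stickiness would give them similar counts. To create a false difference, the background would have to depend on transfection, for example through abundant bound anti-GFP pairing with stray anti-myc. Your single-construct wells measure exactly that, and they should show only sparse signal. Background is therefore unlikely to change the comparison.

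Count dots per cell through z-stacks with fixed acquisition settings and thresholds, and treat the three transfections as your replicates. In the brightest cells, dots may merge, so integrated ligation signal per cell will be the better measure there. The occasional green cell with few dots probably expresses little β3-myc, and the occasional non-green cell with several may express β3-EGFP too weakly to see.

You should see far more dots in brightly green cells, roughly tens or more per cell against zero to a few in untransfected neighbours. The dots will mark where the tagged subunits lie close together, probably at the plasma membrane and in internal membranes such as the endoplasmic reticulum.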